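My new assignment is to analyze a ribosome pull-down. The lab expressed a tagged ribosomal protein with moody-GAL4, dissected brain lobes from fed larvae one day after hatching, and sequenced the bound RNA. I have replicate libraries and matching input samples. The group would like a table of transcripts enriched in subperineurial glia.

A rushed table could pass off astrocyte or ensheathing transcripts as subperineurial. I recover ribosomes from every cell expressing the driver, which at this age may include almost half of neuropil glia. Replicates all share that mixture. Since the estimate is thinly supported, I will drive nuclear RFP in matched larvae, stain for Repo, assign glia by position, and count labeled and unlabeled nuclei of each subtype throughout the lobes. If neuropil labeling is substantial, my table will name both populations, and individual transcripts will need localizing before I assign them to either.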